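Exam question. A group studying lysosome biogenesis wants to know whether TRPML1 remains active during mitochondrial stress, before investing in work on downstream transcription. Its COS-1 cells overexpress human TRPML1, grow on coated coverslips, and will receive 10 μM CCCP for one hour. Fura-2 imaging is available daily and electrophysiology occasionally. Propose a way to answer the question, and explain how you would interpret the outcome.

Model answer. The activity in question would consume the very resource needed to display it. A passage that stays partly open has two opposing consequences: less remains behind it, but what remains can leave more readily. A single measurement of evoked release mixes these together.

Here CCCP-derived oxidants favour TRPML1 opening, and lysosomal Ca²⁺ is the resource. A reduced store, seen alone, could be mistaken for weakened signalling, and the project dropped. An enlarged agonist peak, seen alone, could be credited to extra Ca²⁺.

The informative design uses two probes, because sustained oxidant activation can move them in opposite directions even in overexpressing cells. Apply GPN, which roughly reports content independently of TRPML1, and the agonist ML-SA1 to separate sister coverslips in Ca²⁺-free solution with 1 mM EGTA. Titrate the agonist so that an increase is detectable. For each probe, subtract baseline and divide the treated peak by the vehicle peak.

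The expected outcome is GPN below one and ML-SA1 above one, suggesting tonic activity whose gain in opening exceeds the loss of driving force. Since the leak is only inferred, use the electrophysiology time for whole-endolysosome recordings. Basal current should rise after CCCP, and 5 mM N-acetylcysteine should largely prevent that rise.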